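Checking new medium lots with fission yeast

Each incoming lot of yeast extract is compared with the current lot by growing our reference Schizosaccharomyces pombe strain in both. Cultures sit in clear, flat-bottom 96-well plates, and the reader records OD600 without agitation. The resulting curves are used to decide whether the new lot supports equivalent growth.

1. Seed log-phase cells near cuvette OD600 0.01. Much sparser cells settle into isolated colonies whose placement makes curves diverge, even with well-matched founder counts. This can mimic a lot difference.
2. Fill wells to 200 µL, because smaller volumes encourage mounding.
3. On first use, try several densities in quadruplicate, since these values are unconfirmed for fission yeast. Keep the lowest giving an unbroken lawn and matching traces.
4. View the plate from underneath after a day. If growth is dotted, repeat with more cells, because patchy wells cannot reliably rank lots.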